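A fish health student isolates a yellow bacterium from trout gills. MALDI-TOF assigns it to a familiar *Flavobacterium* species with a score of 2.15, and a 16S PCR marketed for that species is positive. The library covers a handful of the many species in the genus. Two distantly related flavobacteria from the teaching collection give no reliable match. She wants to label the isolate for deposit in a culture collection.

**Question 1. What label do her results justify?**

They justify "*Flavobacterium* sp.", with the presumptive species noted. If the closest relatives have no entries, one of them may pass 2.0 under the familiar name. It may also share the primer sites, so both tests can be wrong together.

**Question 2. Why are the two rejected strains insufficient reassurance?**

Distant relatives share fewer peaks and are easy to reject. Only the nearest relatives test the species boundary. Evidence for false matches is limited and varies between laboratories, so she should check for this genus by running sequence-confirmed sister species and inspecting both scores and a spectral dendrogram.

**Question 3. How can she establish the species?**

She should compare nearly complete 16S with type strains, remembering that 98% identity is insufficient. Next, she should build a bootstrapped maximum-likelihood tree from concatenated housekeeping genes, such as *groEL*, *recA* and *gyrB*. Her isolate must fall within the species' cluster. If placement is doubtful, she should calculate average nucleotide identity against the type strain in both directions, using the 95–96% boundary.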